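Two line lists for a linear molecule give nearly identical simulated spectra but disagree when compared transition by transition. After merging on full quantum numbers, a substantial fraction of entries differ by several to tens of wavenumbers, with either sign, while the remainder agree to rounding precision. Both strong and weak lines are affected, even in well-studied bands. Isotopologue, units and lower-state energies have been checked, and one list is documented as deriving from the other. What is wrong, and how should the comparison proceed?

Your merge is almost certainly pairing different physical transitions. My first suspect is wrong P/Q/R labels, which even a standard database can carry. They give the wrong J′ while leaving simulated spectra intact.

Check your parsing against raw records and that your keys are unique, then plot the differences against J, band by band.

- Differences near multiples of 2BJ suggest mismatched branches. HITRAN-style records give a branch and J″, so construct J′ explicitly.
- Nearly constant offsets, often in opposite-signed pairs, suggest exchanged vibrational labels, especially between Fermi partners. Translate both lists to one convention, keeping l and the ranking index.
- Smaller mismatches confined to nonzero l suggest confusion between e/f and total parity. Convert both to total parity.

The decisive test is to rematch without upper labels, using lower-state assignment, position within 0.005 cm⁻¹ and intensity within a factor of two, at the same temperature and abundance. Vary the tolerances to check that matches stay one-to-one, then tabulate one list's labels against the other's.

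Where branches disagree, test which allowed J′ (J″ − 1, J″ or J″ + 1) has a trusted energy equal to E″ + ν. Correct the branch and upper parity, keeping the originals. For mixed states, where vibrational labels are only approximate, identify levels by J, total parity and energy.

Then merge on the corrected labels with no wavenumber window, so that real discrepancies survive while label errors vanish. Report relabellings, position differences and unmatched lines separately.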